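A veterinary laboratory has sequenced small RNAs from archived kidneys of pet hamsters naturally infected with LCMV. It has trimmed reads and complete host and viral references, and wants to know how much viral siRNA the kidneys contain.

LCMV produces terminal 20-nt RNAs bearing a non-templated 5′ G, apparently largely without Dicer.

**Why might counting 21–23-nt reads mislead?** Longer versions of these RNAs enter that window, even after RISC purification.

**How should the laboratory count?** It should align with soft clipping, include clipped bases in lengths, and tally terminal extra-G reads separately. Comparing totals with and without them reveals their contribution, which needs checking in hamsters.

**Why not mask the termini?** Likely siRNAs cluster there too, so terminal reads lacking the extra G must stay.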